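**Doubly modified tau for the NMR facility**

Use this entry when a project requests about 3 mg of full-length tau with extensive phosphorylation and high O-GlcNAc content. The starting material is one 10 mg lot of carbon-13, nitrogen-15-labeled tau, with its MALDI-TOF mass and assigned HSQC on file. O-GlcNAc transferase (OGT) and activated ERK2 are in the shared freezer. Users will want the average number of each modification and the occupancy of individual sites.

Finish all sugar enrichment before adding kinase. C8 gives no detectable enrichment of phosphorylated tau, probably because phosphoforms mask the sugar's retention shift. Prior phosphorylation helps OGT only about 1.4-fold, while prior glycosylation hardly alters ERK2's total.

1. Incubate 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C. Wait three days, because one day gives less sugar.
2. Heat at 75°C for 15 minutes and centrifuge. Tau stays soluble while the enzyme precipitates.
3. Run the supernatant on C8 with 20–40% acetonitrile in 0.1% TFA over 25 minutes. Cut narrow fractions, since the forms overlap.
4. Measure each fraction by MALDI-TOF, subtract the labeled lot's mass and divide by 203 Da. Confirm that this count varies across the peak, since pooling otherwise achieves nothing. Set the cutoff by the amount needed.
5. Lyophilize the poor fractions, desalt into ammonium bicarbonate to remove acid, and lyophilize again. Repeat steps 1–4 to improve recovery. Expect the combined pools to hold about a third of the input, averaging two sugars.
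6. Treat the desalted pool at 100 µM with ERK2 and Mg-ATP for five hours at 37°C, alongside an unglycosylated control. If substituting tissue extract, add 10 µM PUGNAc to prevent sugar removal.
7. Heat, centrifuge, desalt and lyophilize. Retain everything, as further enrichment is unlikely.
8. Divide the additional mass by 80 Da to count phosphates. Calculate site occupancy from HSQC intensities as modified/(modified + unmodified), summing split peaks. Compare with the control, because sugar can lower nearby phosphorylation.

Expect the main sugar site to be a little over half occupied. Full occupancy requires protein ligation. The gain over the reverse order is not well quantified. Pilot any other column or kinase, especially GSK3β, which the sugar may block.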